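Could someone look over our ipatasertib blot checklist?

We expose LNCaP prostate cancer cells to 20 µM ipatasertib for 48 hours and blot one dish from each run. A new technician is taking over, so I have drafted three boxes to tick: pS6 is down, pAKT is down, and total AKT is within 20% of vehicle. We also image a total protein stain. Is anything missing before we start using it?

Best answer: Delete the total AKT box. Ipatasertib competes with ATP, and long exposure to drugs of this class can reduce the amount of AKT in cells. Your technician could end up discarding runs because the drug worked. Some cells keep their AKT, so don't demand a drop either.

The pAKT box also needs changing. These compounds usually increase S473 phosphorylation while blocking activity, although decreases occur. It is unclear whether drug or cell type decides this, so establish the direction in about three independent trial runs.

I would use this checklist:

1. The total protein stain shows even, intact lanes.
2. The pS6 fold change, calculated as (treated band/stain)/(vehicle band/stain), is below the cutoff.
3. Either pPRAS40 or pGSK3β confirms the reduction.
4. Total AKT and pAKT are recorded separately against the stain, and lower AKT carries no penalty.

Choose the cutoff from those trial runs so that it accepts treated dishes and rejects one vehicle dish compared with another. Check viability too, and lock the checklist before the real experiments begin.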